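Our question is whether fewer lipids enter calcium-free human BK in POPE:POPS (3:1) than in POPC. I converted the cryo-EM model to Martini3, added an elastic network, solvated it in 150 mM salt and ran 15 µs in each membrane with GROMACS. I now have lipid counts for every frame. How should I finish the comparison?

Your counts arise as lipids compete with water for a cavity held near its starting shape. Atomistic BK usually narrows and dries without calcium, but yours may remain wet. Excluding water can admit much more lipid and practically abolish the membrane difference, so you need both membranes in both states.

For dry copies, delete cavity water. Give water beads a spherical flat-bottomed position restraint with radius −1.1 nm, setting every water's reference coordinates to the centre of a pore-lining backbone ring. Adjust radius and force constant until only the cavity dries. Apply backbone restraints near 1 kJ/mol/nm² to wet and dry systems alike, and check alignment.

Run independently built replicas totalling tens of microseconds per condition. Count water, headgroups, tails and lipid molecules within a cylinder of 1 nm radius reaching 2 nm from the innermost filter residue toward the cytoplasm.

Report two composition differences, tentatively assigning wet to an intermediate and dry to full closure. Support for those assignments is slim, so compare with atomistic runs. Any claim about charge also requires pure POPE.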